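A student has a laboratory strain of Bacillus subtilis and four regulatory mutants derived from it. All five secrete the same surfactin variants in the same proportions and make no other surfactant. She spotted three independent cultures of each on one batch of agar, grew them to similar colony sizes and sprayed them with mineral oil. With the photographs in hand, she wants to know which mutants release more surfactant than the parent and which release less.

Start from how a halo forms. Surfactant leaves the colony, thins out with distance and alters oil droplets wherever it exceeds a threshold. Width therefore depends on the amount released, Q, the molecule's mobility, M, and its threshold, T. We can write W = f(Q, M, T), with W increasing as Q increases.

When strains make different molecules, M can vary, and an active but poorly mobile surfactant may leave a narrow ring. Such comparisons also need the spreading of colony extracts measured on Parafilm.

Here, every strain releases the same mixture onto the same agar. M and T are fixed, leaving W = f(Q), so ordering the halos orders the output. Her photographs are enough.

She should measure each width from the colony edge to the halo edge, average the three cultures and subtract the parent's mean. A positive difference indicates more release, a negative one indicates less, and one within replicate error is a tie. Because f need not be linear, twice the width does not imply twice the surfactin.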